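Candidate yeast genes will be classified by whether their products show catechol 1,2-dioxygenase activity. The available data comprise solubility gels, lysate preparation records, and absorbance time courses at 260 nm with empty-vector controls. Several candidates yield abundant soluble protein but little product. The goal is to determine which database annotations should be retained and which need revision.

No negative will count if its lysate was stored or contained Roche cOmplete EDTA-free. Storage can destroy activity, and this cocktail can cut it more than tenfold. Because sensitivity is established for one enzyme alone, each affected candidate will be retested directly.

Freshly harvested cells will be divided for lysis with and without cocktail, then assayed at once, unfrozen. An inhibitor-free aliquot will also receive cocktail, matching the initial concentration and duration. Background-corrected activity that depends on leaving cocktail out will earn a functional classification. Iron loading and reannotation will be considered only for persistent negatives.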